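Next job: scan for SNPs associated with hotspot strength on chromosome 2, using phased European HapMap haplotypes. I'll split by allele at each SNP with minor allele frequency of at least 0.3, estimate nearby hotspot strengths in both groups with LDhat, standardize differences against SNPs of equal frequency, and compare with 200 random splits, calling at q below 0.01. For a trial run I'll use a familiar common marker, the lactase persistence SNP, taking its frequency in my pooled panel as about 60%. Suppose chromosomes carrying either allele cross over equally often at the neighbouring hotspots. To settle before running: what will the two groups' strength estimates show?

The persistence group will show much weaker hotspots, probably enough to look like an association, despite equal crossover rates.

LDhat infers the population recombination rate, 4Ner, from historical breakdown of linkage disequilibrium. The persistence allele swept upward within roughly the last 10,000 years, and many carriers share a nearly identical haplotype across about a megabase. Their shallow genealogy holds few crossovers and few variants to reveal them, so estimates will be low and poorly constrained. The other chromosomes have a much older history and will show the hotspots normally.

Neither correction removes this. Typical SNPs at 60% are far older, so frequency matching leaves lactase as an outlier. Random splits mix swept and unswept chromosomes into both groups, making the real split look extreme.

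Choose a trial SNP outside known sweeps and keep lactase as a control for this artefact. In the full scan, flag alleles with unusually long haplotypes or low diversity, and require pedigree or sperm crossover data before accepting those hits.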